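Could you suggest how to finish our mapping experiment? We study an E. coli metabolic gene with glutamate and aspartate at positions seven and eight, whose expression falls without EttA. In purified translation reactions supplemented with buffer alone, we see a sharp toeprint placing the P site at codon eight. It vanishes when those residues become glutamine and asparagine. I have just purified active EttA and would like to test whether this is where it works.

Go ahead with a straightforward add-back. Translate both templates with buffer or 5 µM EttA, keeping your ladder, initiation marker and ribosome-free controls. Loss of the codon-eight signal with EttA, while initiation remains intact, would indicate rescue there.

Some acidic motifs seem to dislodge ribosomes and so give no signal, and for those I would add ATPase-deficient EttA-EQ2 to capture the complex. Yours gives a sharp, motif-dependent toeprint with buffer alone, which means the complex is stable enough to follow directly. You have no need to prepare the mutant.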